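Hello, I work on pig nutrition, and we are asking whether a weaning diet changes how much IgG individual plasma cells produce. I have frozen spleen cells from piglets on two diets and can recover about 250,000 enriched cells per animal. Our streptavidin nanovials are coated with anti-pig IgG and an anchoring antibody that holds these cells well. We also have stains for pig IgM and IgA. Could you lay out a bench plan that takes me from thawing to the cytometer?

The key is to protect the nanovials while the cells are going in. You might expect ice to be sufficient, but crowded plasma cells keep shedding a little IgG, and it binds for good to any nanovial nearby. Piglets with more active cells could then seem to have more secretors than they do. You will need an extra, unconjugated anti-pig IgG to mop it up. Avoid a biotinylated one, which the streptavidin could grab.

After thawing, run a density gradient to discard dead cells and debris. Wash, chill and bring each sample to 50 µL. Now, before any contact with nanovials, add about 1.4 µg of the soluble antibody in 5 µL, for roughly 25 µg/mL.

Move that entire mixture onto concentrated nanovials, allowing 1.4 per cell. Work the pipette around the pellet for 30 seconds on ice, add 1 mL of cold medium lacking biotin, and let it rest on ice for one hour.

Next, retain the nanovials on a 20 µm strainer and give them two cold 1 mL buffer rinses. Finish this before any warming, or the soluble antibody will take the IgG you want to measure. Turn the strainer over, flush with 2 mL into a buffer-coated tube, and centrifuge for five minutes at 300 × g and 4 °C.

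Give the cells just 30 minutes in fresh 37 °C medium, rotating at 10 rpm. With more time, the nanovials may saturate and flatten a dietary effect. Return them to ice and stain for IgG, IgM and IgA.

I can't promise that these conditions suit thawed pig cells, so first split a spare sample and block only half. You want IgM and IgA cells, and empty nanovials, to fall closer to cell-free control nanovials while the brightest cells hold steady. Gate at the 90th percentile of the IgM and IgA cells, remembering that 10% of them will pass. If everything is dim, do a time course before lengthening capture.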